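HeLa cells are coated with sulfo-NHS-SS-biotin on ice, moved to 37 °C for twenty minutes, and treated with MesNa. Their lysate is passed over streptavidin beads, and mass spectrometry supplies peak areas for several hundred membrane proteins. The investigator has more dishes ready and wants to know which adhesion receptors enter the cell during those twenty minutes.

Start with one unit of labeled receptor. Warming moves a fraction f inside and leaves 1 − f outside. Stripping misses a fraction r of the outside label. Beads collect both pools, so the share of signal wrongly read as uptake is

r(1 − f) / [f + r(1 − f)].

When f is as small as r, about half the signal is false. HeLa residuals range between labs from below 0.1% to roughly 2%, and uptake varies too, so both need measuring.

Fix and permeabilize unblocked samples, stain with fluorescent streptavidin, and run flow cytometry. With unstripped cells set to one, never-warmed, stripped cells give r. Warmed, stripped cells minus that background give approximately f. Cross-check r on a nonreducing blot against dilutions of unstripped lysate.

If the false share matters for your slower receptors, hide the outside label while membranes still shield the inside. Work at 0–4 °C, using PBS with calcium and magnesium.

1. Chill for 10 minutes. Strip three times in darkness, for 10–20 minutes each, with fresh 300 mM MesNa in 50 mM Tris pH 8.6, 100 mM NaCl, 1 mM EDTA and 0.2% BSA.
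2. Rinse, quench with 5 mg/mL iodoacetamide for 10 minutes in darkness, and wash.
3. Add 25–50 µg/mL free streptavidin in PBS with 1% BSA for 30 minutes.
4. Wash five times, since carryover would mask internal biotin after lysis.
5. Lyse for 20 minutes in reductant-free RIPA, and clear at 18,000 × g for 10 minutes.
6. Dilute 1:4 in PBS with protease inhibitors and capture on streptavidin beads. Wash with detergent and high salt, then elute with 150 mM MesNa in PBS with 0.1% Triton X-100.
7. Subtract each peptide's area in an identically processed never-warmed control before taking ratios. Distrust proteins near background.

Support for blocking is limited and may not hold everywhere. Titrate until never-warmed cells match unlabeled ones while warmed cells keep their internal staining. Recycled or degraded receptors are still missed.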